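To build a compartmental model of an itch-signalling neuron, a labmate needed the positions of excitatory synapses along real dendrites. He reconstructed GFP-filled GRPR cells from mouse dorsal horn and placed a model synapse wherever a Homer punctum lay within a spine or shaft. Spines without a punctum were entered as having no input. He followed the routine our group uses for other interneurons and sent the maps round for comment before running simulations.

Rebuild the maps from cells co-infected with Cre-dependent PSD95-tagRFP and GFP vectors. The spines entered as empty may well carry synapses, because GRPR neurons often show little or no detectable Homer at PSD95-labelled sites. The weakness is easy to overlook, as other synapses in the field stain strongly and Homer1 mRNA is at its usual level. The present model would receive too little excitation, and scaling it up would not recover the missing locations.

Label sparsely enough to follow individual trees, allow about 18 days for expression, and collect high-resolution stacks. Reconstruct only neurons showing both proteins, then place a synapse at each tagRFP punctum enclosed by the fill. Expect the majority of spines to be occupied. Counterstain some sections for Homer and divide Homer-negative tagged puncta by all tagged puncta to gauge what the first maps omitted.

Treat the new maps as estimates, since tagging may be incomplete and can modify synapses. The original reconstructions provide a useful control for spine density, and a glutamatergic bouton stain will test whether tagged sites have presynaptic partners.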